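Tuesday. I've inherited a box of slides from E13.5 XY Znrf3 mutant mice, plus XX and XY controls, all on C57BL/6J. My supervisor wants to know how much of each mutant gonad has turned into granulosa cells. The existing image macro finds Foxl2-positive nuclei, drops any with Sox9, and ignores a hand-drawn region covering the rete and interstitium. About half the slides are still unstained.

The macro assumes that whatever survives its filters is granulosa. But this mutant makes many extra supporting-like cells, and they turn on ovarian genes, including Foxl2. Would a bigger rete mask help? Probably not, because their marker, Pax8, runs out into the ovarian poles. I can't apply a correction factor either, as the overcount hasn't been measured in sections.

So the spare slides get Foxl2, Sox9, Pax8 and Nr5a1. I'll check Pax8 in the mesonephric tubules, but the threshold has to come from negative-control background. The cells most likely to fool me carry the least Pax8.

I'll tally each pole, the centre and the mesonephric border. Foxl2 cells with neither Sox9 nor Pax8 become candidates, while Foxl2/Pax8 cells get their own column. Then I'll put 100 × candidates / gonadal somatic cells next to the version that ignores Pax8.

My supervisor needs to hear that both are provisional. This panel isn't validated, no known marker makes a clean split, and lingering precursors could slip through. For real proportions, we'd need single-cell RNA sequencing of separate gonads alongside stage-matched controls.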